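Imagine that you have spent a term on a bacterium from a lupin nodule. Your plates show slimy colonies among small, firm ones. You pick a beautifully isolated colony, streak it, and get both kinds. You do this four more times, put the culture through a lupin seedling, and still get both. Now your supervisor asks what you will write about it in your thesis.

The usual answer is "dimorphic strain", but that assumes each colony began as one cell. Two bacteria clinging together can start a colony, and they can share a nodule too. So suspect a mixture. Give one colony five minutes on the vortex, flat out, in buffered sodium deoxycholate. There is no settled dose, so check weak solutions against plain buffer for one that both types tolerate. Then plate dilutions, wait at least a week, and restreak each kind. If they breed true and differ genetically, your thesis has two organisms in it.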